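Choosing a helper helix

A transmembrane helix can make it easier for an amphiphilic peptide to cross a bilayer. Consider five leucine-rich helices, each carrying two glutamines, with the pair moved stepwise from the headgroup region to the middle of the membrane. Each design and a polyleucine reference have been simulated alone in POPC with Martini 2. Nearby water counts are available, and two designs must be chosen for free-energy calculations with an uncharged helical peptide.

These counts arise as polar residues draw water inward, most strongly from intermediate depths. Central residues generally ease crossing more, by depleting lipid tails without admitting water, so hydration undervalues them.

Count tail beads within 2.0 nm of the helix laterally and 0.5 nm of the midplane vertically. Subtract each design's mean from the reference mean, and favor the largest depletion, using water to separate similar candidates. If replica errors hide the differences, prefer deeper residues. Results vary between laboratories, so check the ranking with crossing barriers, including the wettest design's.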